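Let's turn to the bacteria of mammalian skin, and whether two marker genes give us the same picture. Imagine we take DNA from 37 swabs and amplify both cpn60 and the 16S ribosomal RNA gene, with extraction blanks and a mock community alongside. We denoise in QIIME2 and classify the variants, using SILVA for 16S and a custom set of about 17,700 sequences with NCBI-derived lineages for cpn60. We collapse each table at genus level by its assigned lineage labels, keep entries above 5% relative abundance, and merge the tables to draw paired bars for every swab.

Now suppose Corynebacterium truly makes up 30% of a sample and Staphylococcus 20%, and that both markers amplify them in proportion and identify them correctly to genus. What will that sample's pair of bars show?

If these bars came out wrong despite clean blanks and a good mock community, I would look at the merge. Collapsing in QIIME2 names each feature by its whole lineage string, and merging matches those strings exactly. SILVA and NCBI often disagree above genus. Depending on release, Corynebacterium sits under Actinobacteriota in SILVA but Actinobacteria or Actinomycetota in NCBI, while Staphylococcus sits under Staphylococcales or Bacillales. Even a different prefix is enough, so a mismatch is very likely unless you have harmonised them. A mock checked separately for each marker would still look perfect. The 5% cutoff is no threat to genera this abundant, although renormalising afterwards would inflate their shares.

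Each bar will most likely contain a 30% segment and a 20% segment, but as four separate entries with different colours. Each version of a genus will read zero for the other marker, so the markers will appear to disagree about half the community when they actually agree.

Map both tables to one taxonomy, or to checked genus names, before filtering and merging. Confirm that each genus occupies a single row in the merged table, and the bars should then match at 30% and 20%.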